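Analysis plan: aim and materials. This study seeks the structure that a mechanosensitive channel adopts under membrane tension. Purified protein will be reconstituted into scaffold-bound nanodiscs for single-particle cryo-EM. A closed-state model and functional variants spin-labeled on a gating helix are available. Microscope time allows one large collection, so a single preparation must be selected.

Candidates will not be ranked by bulk bilayer thickness, because thinner DMPC and DOPC can leave a channel closed in discs while high-melting DSPC favors expansion. The lead condition will be DSPC, assembled at room temperature, roughly 30 °C below its transition, with detergent removed at 4 °C. DOPC in the same scaffold will serve as the control. Since support comes from E. coli MscL alone, DEER spectroscopy will precede imaging. A preparation will advance only if its distance distribution reproducibly overlaps the simulated closed distribution less than the control's does.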